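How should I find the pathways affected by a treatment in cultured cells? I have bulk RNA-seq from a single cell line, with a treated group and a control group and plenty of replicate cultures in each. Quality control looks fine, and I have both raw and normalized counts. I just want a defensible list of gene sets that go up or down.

Most people would start with gene-set enrichment analysis (GSEA) and permute the phenotypes. Check your replicates first, though. If they vary very little, highly expressed genes that change get huge scores, which vanish on relabeling. Sets containing a few of them then look falsely enriched, even with ample replication.

Get dispersions from the raw counts in edgeR, treating 0.01 or less as a red flag. Then compute (mean1 − mean2)/(SD1 + SD2) on median-of-ratios normalized data and boxplot it in 1,000-gene bins of increasing mean count.

Does the spread keep growing beyond a few tens of reads? If so, feed the signed scores of all expressed genes to preranked GSEA, with gene-set permutation and classic, unweighted scoring. If it plateaus and dispersions are mostly over 0.1, permuting phenotypes is reasonable.

Afterward, be wary of hits resting on a few abundant leading-edge genes. The preranked route is not a proven winner overall, because gene correlation exaggerates its significance, so verify important sets with a correlation-aware test such as camera.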